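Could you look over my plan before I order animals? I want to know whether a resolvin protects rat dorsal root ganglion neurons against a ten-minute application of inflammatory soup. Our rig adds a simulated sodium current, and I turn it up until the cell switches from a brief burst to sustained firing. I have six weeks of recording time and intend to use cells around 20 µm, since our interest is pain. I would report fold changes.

Your 20 µm cells are already close to switching, so soup will leave little shift for the resolvin to prevent. Unless its target is confined to them, record transient spikers above 30 µm, whose threshold should drop by about half. Confirm that with vehicle first, because the supporting evidence is slim. Before and during soup, keep rechecking rheobase and find the least conductance that gives more than three spikes there. Divide by capacitance. Keep cells that reach zero, and compare before-minus-during differences between treatments, adjusted for baseline, since zeros break log fold changes.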